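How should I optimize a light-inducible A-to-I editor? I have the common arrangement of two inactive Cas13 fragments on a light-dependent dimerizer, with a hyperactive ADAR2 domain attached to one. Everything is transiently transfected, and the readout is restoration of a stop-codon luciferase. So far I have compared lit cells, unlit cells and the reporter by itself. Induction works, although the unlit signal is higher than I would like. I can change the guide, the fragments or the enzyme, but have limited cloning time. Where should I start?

Start by transfecting the reporter with only the deaminase-bearing half, leaving out the guide. Light decides where the enzyme is recruited, but never turns its catalysis off. An abundant hyperactive deaminase can restore the reporter by itself, and this can be most of your background. People often begin with shorter guides, which cannot remove that part.

Call that sample A. On the same plate, run the reporter alone (R), A with targeting guide (G), and the full editor unlit (D) and lit (L). Normalize to a control luciferase on the reporter plasmid, and keep deaminase expression matched.

Now calculate (A−R)/(D−R), the approximate share of leak that needs no guide. G−A estimates what the guide adds, often only a little, and D−G estimates dark reassembly. The parts can interact, so don't expect exact accounting. Also repeat G with a non-targeting guide, and repeat A with the deaminase on an unrelated protein to see whether Cas13 matters at all.

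If the no-guide share is large, spend your cloning time on deaminase variants. Put wild type beside the hyperactive forms and choose the best L/D that gives sufficient editing. E488Q/T490A tends to be brighter in both light and darkness, so don't pick it expecting a quiet enzyme. Reducing expression is worth trying, though its benefit is unproven. A substantial G−A calls for guide redesign, while a substantial D−G calls for another split site or dimerizer.

Afterward, tile spacer length and mismatch position under both lighting conditions. Keep long spacers in the set, as 50 nucleotides can beat 30 for induced editing.

Report L/D, because L/R flatters the switch. Confirm by sequencing RT-PCR products, taking the guanosine peak over the sum of the adenosine and guanosine peaks.

This ranking rests on limited overexpression evidence. Recheck it for endogenous targets, low expression, self-assembling split sites or split deaminases.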